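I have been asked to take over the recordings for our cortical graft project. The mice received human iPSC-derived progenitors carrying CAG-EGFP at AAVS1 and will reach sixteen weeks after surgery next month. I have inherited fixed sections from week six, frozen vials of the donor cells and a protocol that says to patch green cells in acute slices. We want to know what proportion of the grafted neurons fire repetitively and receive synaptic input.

My first thought was that green cells will include progenitors and glia. But I also need to ask which cells are missing. A reporter can be silenced as progenitors become neurons, even at AAVS1. If the most mature neurons go dark, patching green cells will understate both firing and input. The evidence for this is thin and qualitative, so I need to measure it here.

I will thaw a vial, confirm that nearly every cell fluoresces and watch for fading during differentiation.

The count that matters most has to be made without relying on EGFP. I will stain for human nuclear antigen with NeuN, SOX2 and DCX, mark human neurons with the green channel hidden, and only then score them as bright, dim or negative. That gives me f, the fraction bright enough to target, for each mouse. I must use native fluorescence calibrated against live slices, since anti-GFP would reveal cells I could never see at the rig. Lower visibility in mature than immature cells would indicate bias, and the week-six sections may show when it begins.

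While recording, I will include dim cells, fill each with a red dye, and note its brightness and whether it lies in the core or among host cells. I will also patch dark cells within the graft. Staining afterward will establish which are human neurons.

For each property, the overall proportion is p = f × v + (1 − f) × u, where v and u are the proportions in visible and invisible neurons. Until I have u, I can only place p between f × v and f × v + 1 − f, before sampling error.

Unless nearly all human neurons prove visible, I will report the green-cell data as describing reporter-positive neurons, with more mature ones possibly missed. Darkness alone will not prove maturity, and spontaneous currents will not tell me whether input comes from the host.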